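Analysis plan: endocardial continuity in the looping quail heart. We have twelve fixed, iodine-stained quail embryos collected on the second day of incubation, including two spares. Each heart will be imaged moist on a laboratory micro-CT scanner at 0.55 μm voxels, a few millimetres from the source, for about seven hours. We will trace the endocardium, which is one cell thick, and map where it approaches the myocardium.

Each sample straw will be wrapped in several layers of reflective Mylar, because radiant heat during scanning can blur and deform single-cell layers. Settling time cannot remove that heat, and projection alignment cannot reverse deformation. Inside the 4 mm straw, embryos will be set in just-melted cocoa butter. Although crystalline, it looks uniform at this resolution, so segmentation will begin with intensity thresholds. Evidence for the film is limited, so we will compare edge sharpness in one spare scanned wrapped and then bare, in that order because damage may persist.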